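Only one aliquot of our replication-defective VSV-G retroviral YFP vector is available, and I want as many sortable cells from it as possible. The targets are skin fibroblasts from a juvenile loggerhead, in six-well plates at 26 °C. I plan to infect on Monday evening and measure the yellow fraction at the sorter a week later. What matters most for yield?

Monday night's incubator setting is the thing to change. These fibroblasts grow happily at 26 °C, but infecting them there wastes much of your aliquot. At 37 °C, roughly one in three becomes transduced, so there is no need to spend vector on a pilot.

Add it in your biosafety level 2 facility and give the plate 12–20 hours at 37 °C. Monitor recovery using mock-infected wells with and without the warm spell. On Tuesday, change the medium and return the plate to 26 °C until you sort.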